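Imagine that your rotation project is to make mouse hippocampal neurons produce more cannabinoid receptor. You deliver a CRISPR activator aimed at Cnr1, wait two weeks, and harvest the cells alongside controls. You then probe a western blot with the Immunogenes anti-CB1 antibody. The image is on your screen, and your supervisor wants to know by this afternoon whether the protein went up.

Your eye will go to the heavy band around 33 kDa, but expect that one to stay essentially flat even when activation works. Look above it, around 45 kDa. That faint band is the one that typically climbs two- to fivefold in culture.

What if both vanish in a knockout? That tells you both depend on Cnr1. Whether both increase when you drive transcription is a separate question.

And why not add them? Suppose a control has ten units upstairs and ninety downstairs. Quadruple the ten, and your total goes from 100 to just 130. You might dismiss that as noise.

So name the upper band as your readout before measuring. Use diluted lysates to establish that each band's signal is linear. Correct each for loading, divide by its own corrected control average, and show your supervisor both ratios.

I should warn you that findings differ between laboratories. Test the pattern in fresh cultures, see whether mRNA moves the same way, and get a second opinion from another antibody.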